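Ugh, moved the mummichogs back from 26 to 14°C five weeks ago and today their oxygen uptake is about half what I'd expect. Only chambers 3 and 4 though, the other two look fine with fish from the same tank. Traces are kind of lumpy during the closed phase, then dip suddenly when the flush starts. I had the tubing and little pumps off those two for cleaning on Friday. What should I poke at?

Poke at the mixing pumps on 3 and 4 first. Lumpy traces with a dip as the flush starts suggest that oxygen-depleted water is sitting around the fish and only reaches the probe when the flush stirs it, so your slopes come out too shallow.

After cleaning, an airlock is likeliest, so run each pump submerged, tilt it and squeeze the tubing until no bubbles come out. Next, check that they're actually running and the impellers are seated, since a stalled pump can still hum. Then compare the plumbing with chamber 1 for kinked, reversed or swapped lines.

The other candidate is a loose connection letting bath water in, which also flattens slopes but explains the dip less well. To tell them apart, take the fish out and inject a little food colouring with the flush off. It should spread evenly within seconds, as in a good chamber. Lingering dye means poor mixing, while dye in the bath means a fitting needs reseating. If flow stays weak, swap in a pump from 1 or 2, and use just the good chambers until you can replace it.

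Exclude everything from 3 and 4 since Friday and rerun those fish after a couple of days' rest, because the slopes can't be reliably corrected.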